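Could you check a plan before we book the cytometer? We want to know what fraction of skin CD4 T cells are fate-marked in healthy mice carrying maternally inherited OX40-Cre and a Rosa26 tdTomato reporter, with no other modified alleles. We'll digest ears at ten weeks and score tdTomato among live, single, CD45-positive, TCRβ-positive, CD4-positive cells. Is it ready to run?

Using one driver to label cells in a mixed tissue does raise a question, because other lineages may share its activity and be counted as the intended one. Indeed, OX40-Cre recombines extensively in healthy epidermis and hair follicles. That is why gene-deletion studies in skin need marrow chimeras or T cell transfer into Cre-negative hosts.

To mislead you, though, those keratinocytes would have to enter your count or change the T cells' behaviour. Your antibodies identify T cells independently of the reporter, and you are disabling no gene in the skin. Red keratinocytes will be in the digest, but in neither your numerator nor your denominator. Run the intact mice as planned, and report the tdTomato-positive percentage within your CD4 gate.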